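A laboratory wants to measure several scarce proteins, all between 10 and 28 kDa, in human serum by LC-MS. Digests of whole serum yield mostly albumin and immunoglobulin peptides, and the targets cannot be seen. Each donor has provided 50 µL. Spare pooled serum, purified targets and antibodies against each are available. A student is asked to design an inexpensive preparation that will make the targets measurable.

**1. How should the student prepare the serum?**

She should precipitate the abundant proteins with 60% acetonitrile, using pure water as the only diluent. To 50 µL of serum, she adds 50 µL of water and then 150 µL of acetonitrile. She mixes, sonicates in a bath for 10 minutes at 20 °C, and centrifuges at 12,000 × g for 10 minutes. She then collects the supernatant and vacuum-dries it for digestion, expecting roughly 20 µg of protein. This suits only targets of about 30 kDa or less.

**2. Why would buffered urea and 50% acetonitrile not be a safer choice?**

The separation needs a solvent range in which albumin has precipitated but small proteins are still dissolved. With water, that range is about 60–65%. Added salt makes small proteins precipitate at lower percentages, so phosphate or PBS can eliminate it. Ammonium bicarbonate is suspect too, although its effect is unconfirmed.

Stopping at 50% leaves more albumin behind, because abundant proteins come down between roughly 50% and 60%. Urea may also keep albumin dissolved, and acetonitrile already supplies partial unfolding.

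**3. How can she tell that her targets survive?**

The evidence for the salt effect is qualitative, and serum carries salt of its own, so she should test 45–70% acetonitrile in five-point steps at her working dilution. For a final fraction f, the acetonitrile volume is the aqueous volume × f/(1 − f).

She examines every supernatant and pellet, using a stained gel for albumin and a separate immunoblot for each target. She picks the lowest percentage that clears albumin and retains the targets. If none does, she tries more water before less solvent.

Finally, she spikes intact targets into serum before precipitation and into a matched supernatant afterwards. After subtracting the unspiked signal, the ratio of before to after gives each target's recovery. Labelled peptides added later cannot correct for protein left in the pellet.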